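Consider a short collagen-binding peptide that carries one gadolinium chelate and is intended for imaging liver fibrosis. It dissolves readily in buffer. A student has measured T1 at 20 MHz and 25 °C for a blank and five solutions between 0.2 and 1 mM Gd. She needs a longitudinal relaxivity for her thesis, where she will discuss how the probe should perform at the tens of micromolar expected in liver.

A line through these five points could overstate the dilute relaxivity, however straight it looks. Even hydrophilic peptides can self-associate, which slows tumbling and raises r1, and the strongest solutions pull the slope upward. Where this happens, r1 can roughly double between tens of micromolar and a few millimolar.

The student should widen the series to two decades, using about eight concentrations from 0.02 to 2.5 mM made from a stock assayed for Gd. For each solution she calculates

r1(c) = [1/T1(c) − 1/T1(buffer)]/c,

with T1 in seconds and c in mM Gd. The blank and weakest solutions need replicates, because their rates differ so little.

She then plots r1, with error bars, against log c. A flat plot justifies one fitted slope. A rising plot should be reported whole, with the dilute plateau representing the unassociated probe. If no plateau appears, the lowest reliable value is a probable upper bound.

Evidence for such association is indirect and covers few peptides, so her own plot must decide. Relaxivity on collagen requires a separate measurement.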